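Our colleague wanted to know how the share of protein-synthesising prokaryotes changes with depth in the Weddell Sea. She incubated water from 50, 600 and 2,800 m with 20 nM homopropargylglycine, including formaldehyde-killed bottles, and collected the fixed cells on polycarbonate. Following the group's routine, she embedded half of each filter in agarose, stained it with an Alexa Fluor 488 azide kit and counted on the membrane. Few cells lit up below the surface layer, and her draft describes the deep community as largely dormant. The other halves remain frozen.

The draft cannot yet claim dormancy, because three routine choices each conceal weakly labelled cells. Agarose applied before staining gives about twice the background. Conventional azide finds only around half as many positives as the copper-chelating picolyl version. Finally, the membrane is roughly three times as bright a backdrop as glass. The dimmest cells suffer most, so the depth trend itself may be exaggerated.

She should start again with the frozen, unembedded halves.

1. Cut pieces from every depth and its killed control. An enzyme treatment seems unnecessary at this stage.
2. React each piece for 30 minutes, dark and at room temperature, in 300 µl of newly prepared copper click mixture containing 5–10 µM Alexa Fluor 488 picolyl azide. Raising the copper or her old dye is no substitute.
3. Rinse in three changes of ultrapure water, about 20 ml each, and allow 10 minutes of drying at 37 °C.
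4. Apply 0.1% low-melting agarose only after this, and only if she wants to permeabilise and hybridise for CARD-FISH.
5. Dry each piece face down on a thin film of 3% gelatine on a slide, then lift off the membrane. Most cells should transfer, whereas freeze transfer can lose half or more. She should verify this against starting counts and the peeled filter, allowing for fragments that raise totals.
6. Photograph 800 or more DAPI-stained cells per replicate at a constant exposure, trying two seconds first and avoiding saturation. A positive needs both signals, above a cutoff that leaves killed controls under 2% positive.
7. Report the positive percentage, and calculate cellular activity as mean grey value × signal area / incubation hours.

Even this tends to undercount below 2,000 m, so her deepest value is probably a minimum. The supporting evidence is modest, and any combination with CARD-FISH needs a pilot for cell and signal retention.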